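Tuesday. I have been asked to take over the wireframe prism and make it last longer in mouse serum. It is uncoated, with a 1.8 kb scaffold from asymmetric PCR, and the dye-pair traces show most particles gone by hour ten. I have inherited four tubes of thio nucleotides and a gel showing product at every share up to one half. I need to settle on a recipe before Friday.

My instinct is to take the highest share, but that gel only shows synthesis. The strand must also fold, which starts going wrong around 35% and goes badly at 50%. Misfolded prisms would be digested quickly, and I cannot count on surplus staples to fix them.

I will aim for the 15–20% peak, using 40 µM α-thio and 160 µM normal dNTP for each base. That should roughly double ten-hour survival. Since the optimum is approximate, I will image the prisms beside unmodified ones, cut back if loose scaffold increases, and confirm survival in serum.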